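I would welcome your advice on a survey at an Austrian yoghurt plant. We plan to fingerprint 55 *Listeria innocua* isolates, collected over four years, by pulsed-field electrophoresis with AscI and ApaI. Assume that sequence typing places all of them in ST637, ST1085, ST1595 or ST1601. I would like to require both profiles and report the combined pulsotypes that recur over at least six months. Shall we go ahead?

A two-enzyme pulsotype can track a strain only if both digests give patterns. Austrian dairy ST1597 and most ST603 fail with ApaI, so demanding both profiles hides their persistence. Your collection contains neither, and your four sequence types give patterns with both enzymes, so your rule will capture their recurrence. Run both digests, group isolates that are indistinguishable in each, and list the pulsotypes spanning at least six months, remembering that reintroduction also produces recurrence. Go ahead with the two-enzyme survey as planned.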